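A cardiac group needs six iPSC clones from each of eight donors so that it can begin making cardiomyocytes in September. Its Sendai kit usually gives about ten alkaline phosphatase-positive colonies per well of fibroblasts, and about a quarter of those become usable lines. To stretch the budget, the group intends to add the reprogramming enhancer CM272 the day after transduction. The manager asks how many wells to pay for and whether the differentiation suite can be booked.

**1. Most people would triple the usual yield, budget one well per donor and add a spare. Will that secure the lines?**

No, it could leave every donor without a clone. The roughly threefold gain applies to lentiviral and episomal delivery. Given after Sendai transduction, CM272 can abolish colony formation. The drug activates type I interferon response genes, which probably stop the RNA replication that Sendai needs to supply the factors. CM272 helps those factors bind chromatin but cannot replace them. The spare well would suffer the same failure.

**2. What should the budget and booking rest on?**

They should rest on Sendai without the drug:

Wells per donor = clones needed ÷ (untreated colonies per well × usable fraction).

Here, 6 ÷ (10 × 0.25) = 2.4, which rounds up to three wells per donor, or 24 overall. Add the normal margin for donor variation and book on the usual timeline.

If the group wants the enhancer without integration, it should establish a baseline with episomal plasmids and treat after transfection. Start at 200 nM for 48 hours, titrating for lower H3K9me2 relative to total H3 with growth preserved. Any gain will be in colony number, so the booking cannot be brought forward.

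**3. How could the group examine its original idea without risking September?**

First, measure OAS1, MX1 and MX2 in treated and vehicle fibroblasts. If they rise, assume that the combination may contribute nothing. Next, run a separate pilot with three Sendai wells per arm from one donor. Follow vector RNA and viability through the first week, since loss of RNA from healthy cells suggests antiviral restriction rather than toxicity. Around day 30, compare colonies divided by cells seeded.

This check is useful because the evidence is limited and interferon's role is unproven. Pretreatment with washout is untested and should not support the budget either, as antiviral genes are already active after 48 hours of exposure.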